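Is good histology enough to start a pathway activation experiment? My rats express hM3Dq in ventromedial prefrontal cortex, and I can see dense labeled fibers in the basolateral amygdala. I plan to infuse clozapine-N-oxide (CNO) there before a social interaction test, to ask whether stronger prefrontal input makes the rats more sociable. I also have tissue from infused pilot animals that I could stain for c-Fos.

A quick behavioral result could credit stronger input for something caused by weaker input. At this synapse, terminal hM3Dq can lower evoked currents to around two-thirds of baseline in slices. The evidence is modest, labs disagree, and it may not carry over to behaving rats, so test the direction yourself. Neither fiber labeling nor c-Fos measures release.

Prepare rats with channelrhodopsin plus hM3Dq and others with channelrhodopsin only, then wait about six weeks. Patch amygdala neurons in slices that exclude prefrontal cortex, at −70 mV with picrotoxin. Every 30 seconds, give two light pulses 50 ms apart, aiming for a first current near 100 pA. Once you have five stable minutes, apply 10 μM CNO and average the closing five minutes.

Your key number is 100 × (CNO − baseline)/baseline, assessed with a two-sided test. A negative value with an increased paired-pulse ratio (second amplitude over first) suggests that release fell. Controls should show neither change. Start the social test as an activation experiment only if the currents grow.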